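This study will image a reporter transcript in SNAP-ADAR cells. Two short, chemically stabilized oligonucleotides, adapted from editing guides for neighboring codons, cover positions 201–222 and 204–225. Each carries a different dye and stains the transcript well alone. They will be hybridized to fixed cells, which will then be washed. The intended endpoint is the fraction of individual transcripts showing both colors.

**Analysis plan.** Overlap can be mistaken for an obstacle during live-cell editing, where short guides appear to depart and leave lasting edits. Here the cells are fixed, and each color requires a probe that remains bound. These probes share 19 target nucleotides, so we will treat them as competitors in the usual way. We will move one to a non-overlapping site and confirm that each signal holds up in the mixture. We will then divide two-color spots by all detected spots, estimating chance coincidence by shifting one image channel.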